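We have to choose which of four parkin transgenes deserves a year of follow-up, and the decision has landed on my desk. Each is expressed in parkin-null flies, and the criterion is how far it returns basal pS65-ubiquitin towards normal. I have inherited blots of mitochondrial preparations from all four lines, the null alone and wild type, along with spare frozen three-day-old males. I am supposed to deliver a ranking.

A rescue score depends on the distance between null and wild type, and these blots probably understate that distance badly. Without parkin, the mark accumulates on swollen, damaged mitochondria that seem to escape crude isolation. A useless transgene could therefore give a faint lane and pass for a good one. I need new measurements from whole-fly lysates before ranking anything.

I will bead-beat ten frozen males per replicate directly in 180 µL of ice-cold RIPA with protease and phosphatase inhibitors. Only after ten minutes of extraction will I clear the samples, spinning twice at 21,000 × g. Each gel will carry 30 µg of all six genotypes, plus USP2-treated null lysate to check specificity.

With signals normalised to total protein, I will calculate fractional rescue as (null − transgenic line) / (null − wild type). Zero means no correction and one means a wild-type level. The old preparations would shrink that denominator and magnify noise. I will rank on independent replicates, then stain flight muscle from the leading line to confirm that the labelled mitochondria really have diminished.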